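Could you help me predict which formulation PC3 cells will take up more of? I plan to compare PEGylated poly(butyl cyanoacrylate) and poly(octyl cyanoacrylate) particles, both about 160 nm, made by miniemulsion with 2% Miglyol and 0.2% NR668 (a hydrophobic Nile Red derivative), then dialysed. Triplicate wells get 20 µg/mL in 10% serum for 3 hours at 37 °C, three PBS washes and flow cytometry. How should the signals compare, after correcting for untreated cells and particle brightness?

Flow cytometry counts the dye associated with each cell, so it measures particle uptake only while the dye travels with the particles. Miniemulsion traps NR668 in the polymer and Miglyol as the particles form, and dialysis removes small water-soluble residues.

Could the dye leave intact particles and stain cells directly? Ordinary Nile Red does this readily, passing to serum proteins and membranes. NR668, however, carries long alkyl chains that make it far less able to cross the aqueous phase. To distort your comparison, a substantial share would have to escape an oily, hydrophobic matrix within three hours, which is unlikely even in 10% serum. Dye released after internalisation still represents a particle that entered the cell.

You should therefore see both populations shift above untreated cells, and the ratio of their background-subtracted, brightness-corrected median signals will be a fair measure of relative uptake, including any firmly surface-bound particles. A twofold higher signal means roughly twice as much material per cell.

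Which polymer wins cannot be predicted confidently from these details. Matching size and mass gives similar particle numbers and delivery to the cells, so I would expect signals of the same order of magnitude. The more hydrophobic octyl polymer could have an edge, but PEG coverage and adsorbed serum proteins can outweigh that. Butyl particles degrade faster, though this should have little effect at three hours. Run it as planned, and take the higher corrected signal as the formulation PC3 cells take up more.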